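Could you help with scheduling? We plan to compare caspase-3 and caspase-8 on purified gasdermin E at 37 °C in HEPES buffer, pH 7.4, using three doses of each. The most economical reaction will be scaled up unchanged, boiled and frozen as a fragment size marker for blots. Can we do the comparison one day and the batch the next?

Yes. You are ranking two enzymes at a single setting, which can shortchange one whose preferences lie elsewhere. Caspase-8 does cut gasdermin E better at pH 6.5, so standard buffer can hide its apparent ability to bypass caspase-3 in acidified cells. But that error requires a difference between where you test and where you apply the answer. Your batch will be made in the very same buffer, so the ranking applies directly.

Run the three doses at pH 7.4 with 2 µM substrate, include a tube without enzyme, and take samples at 0, 30 and 120 minutes. Compare the fraction cleaved on one gel that afternoon. Both enzymes cut at Asp270, so either gives the marker you want. Pick the cheapest condition that cuts enough, probably with caspase-3, and scale it up next morning.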